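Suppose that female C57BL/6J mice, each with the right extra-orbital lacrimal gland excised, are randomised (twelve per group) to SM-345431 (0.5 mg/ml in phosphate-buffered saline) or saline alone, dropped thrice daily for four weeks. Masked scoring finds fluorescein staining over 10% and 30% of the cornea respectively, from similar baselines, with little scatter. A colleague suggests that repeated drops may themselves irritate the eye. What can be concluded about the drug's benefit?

Fluorescein scoring was developed for the human eye, where it relies on damaged epithelium taking up dye while intact epithelium excludes it. Mouse corneal epithelium has the same barrier property. The small eye makes dye pooling more troublesome, particularly when tears are scarce, but both groups had the same surgery and started with similar staining. The method therefore suits this comparison.

The colleague's concern is reasonable in principle, since roughly 84 instillations, each with restraint, could disturb the surface or alter blinking and tearing. However, the controls receive the same handling and, taking the saline to be the same buffered vehicle, the same fluid. Any shared irritation or lubrication affects both groups. To create a gap of 20 percentage points, the drops would have to cause substantial injury in the controls alone. Isotonic buffered saline is mild, and in a tear-deficient eye it is more likely to help slightly. Irritation from the drug itself would ordinarily increase staining and hide a benefit.

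The method also assumes that the treatment does not suppress the dye signal. Fluorescein dims in acid, and a residual compound could absorb some of the exciting light. Yet 0.5 mg/ml is only around 1 mM, the solution is buffered, and a drop largely clears within minutes. The remaining film is far too thin and dilute to plausibly conceal two thirds of the stained area.

The supported conclusion is that SM-345431 reduces corneal epithelial damage relative to vehicle in this model, with 10% rather than 30% of the surface stained, a reduction of about two thirds. Irritation from repeated dosing does not explain that difference. An undropped group would show what the vehicle routine itself does, but is unnecessary for this conclusion. Claims about nerve preservation, tear production or symptom relief would need their own measurements.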